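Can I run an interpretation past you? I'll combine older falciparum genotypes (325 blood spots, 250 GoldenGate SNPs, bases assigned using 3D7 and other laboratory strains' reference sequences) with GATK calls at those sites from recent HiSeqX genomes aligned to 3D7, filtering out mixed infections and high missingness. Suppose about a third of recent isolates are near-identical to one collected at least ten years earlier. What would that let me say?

The first thing I'd consider is whether your two methods name the same allele in the same way. GoldenGate reads fluorescence from allele-specific probes, which you translate into bases using known strains, while GATK infers bases from aligned reads. A strand flip or misassigned cluster would make one parasite look different across the two periods. However, anchoring the calls to reference strains guards against that, and such errors would hide matches. If even a tenth of the sites were systematically discordant, true clones would differ at about 25 positions, and you would not see the near-identity you describe. A few bad sites could remain, and they would show up as the same mismatches recurring across otherwise identical pairs.

The opposite concern is that matches could arise without persistence, because many sites are locally fixed or because failed calls were filled in as 3D7. If no lineages had persisted, and even just 100 sites were informative, unrelated pairs would still differ at roughly 30 to 40 of them, with relatives forming a tail towards identity. Chance would not give a third of your recent isolates a near-perfect older partner. Provided that missing calls stay missing, and the matches stand apart from the background similarity, this is an unlikely explanation.

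You could therefore say that about a third of the sampled recent single-genotype infections belong to clonal or nearly clonal lineages already present at least ten years earlier. That fits prolonged transmission with selfing and little effective outcrossing. The fraction may be an underestimate, since the older collection will have missed some lineages. Report how many distinct lineages account for it, because one expanded clone could supply many matches. The result would not by itself establish whole-genome identity, a selective advantage, or continuous presence in one locality rather than reintroduction from nearby.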